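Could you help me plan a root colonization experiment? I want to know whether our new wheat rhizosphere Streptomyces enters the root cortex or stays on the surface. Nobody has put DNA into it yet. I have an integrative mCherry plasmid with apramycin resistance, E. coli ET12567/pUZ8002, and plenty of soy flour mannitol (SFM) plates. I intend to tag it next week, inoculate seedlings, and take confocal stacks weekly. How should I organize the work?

Your imaging depends on getting a tagged strain, and SFM can support growth yet give no exconjugants. Compare mating agars in the first attempt, before tuning anything else. The evidence is narrow and the cause unknown, so let your own plates decide.

1. Make casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.

2. Score sporulation on this, SFM and ISP4 after seven days at 30, 35 and 40 °C. Harvest from the best condition.

3. Pour mating plates of both SFM and casein starch agar, plus ISP4 if it gave better sporulation, all with 10 mM MgCl₂. Sporulation is not a proven guide to mating success.

4. Prepare S17-1 as a second donor. It methylates DNA, but can give over ten times the yield if your isolate tolerates that.

5. Heat spores at 50 °C for ten minutes, then pregerminate in broth at 37 °C for two hours. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors. On each agar, include a plasmid-free donor mating, which should give no resistant colonies.

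6. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at levels checked against your isolate, such as 50 µg/mL each over the whole plate volume.

7. Keep plates at least ten days. Restreak shiny, creamy, nonsporulating colonies on selective agar without added magnesium or calcium, since these salts can disguise exconjugants.

8. Compare counts and frequency (exconjugants divided by recipient colony-forming units), choosing by count for tagging. If spores do poorly, try unheated, homogenized young mycelium with 60 mM CaCl₂.

9. Amplify both integration junctions and show that the empty attachment site is gone.

Then inoculate your seedlings. Image roots carrying the wild type at identical settings, because hyphae can autofluoresce.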